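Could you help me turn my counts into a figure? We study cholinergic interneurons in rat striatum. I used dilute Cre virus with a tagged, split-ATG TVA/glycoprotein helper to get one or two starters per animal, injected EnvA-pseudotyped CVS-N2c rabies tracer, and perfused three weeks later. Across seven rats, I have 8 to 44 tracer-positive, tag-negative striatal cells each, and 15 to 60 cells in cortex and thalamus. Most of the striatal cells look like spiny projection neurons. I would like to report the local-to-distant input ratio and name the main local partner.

Dividing those counts as they stand would probably overstate local input, and it could name the wrong partner. Even a split-ATG helper can leak enough TVA without Cre to admit properly pseudotyped tracer. The affected cells show no detectable tag and apparently make too little glycoprotein for distant spread. They therefore pass as striatal inputs, and they can be as numerous as one starter's real local labelling.

Here is how I would proceed.

1. Inject several rats without Cre, using the same helper and tracer batches, doses, coordinates and section sampling. Wait the full three weeks, since labelling accumulates and an earlier endpoint would underestimate it.
2. Count labelled striatal cells, B, in each control. Confirm that cortex and thalamus are empty, and compare the spread around the injection with that in your experimental rats.
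3. For each experimental rat, call the striatal count without starters L and the distant count D. Report (mean L − mean B)/mean D, subtracting nothing from D.
4. Bootstrap rats within both groups for an approximate interval. Avoid logarithms, as corrected counts may be zero or negative.
5. Take the highest control count, Bmax, and calculate (L − Bmax)/D for each rat. Where L does not exceed Bmax, keep the rat in the analysis and call its local labelling indistinguishable from background.
6. In rats above Bmax, charge all the background to the spiny neuron count, C, using (C − Bmax)/(L − Bmax). If 30 of 44 cells were spiny and Bmax were 20, their share would fall from 68% to 42%, and you could not claim a majority.

Show raw, control and corrected values together, and claim only what survives. A few controls do not establish a strict ceiling, and subtraction cannot tell you which cells are connected. Until the controls exist, label the raw ratio an upper estimate and make no claim of local dominance.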